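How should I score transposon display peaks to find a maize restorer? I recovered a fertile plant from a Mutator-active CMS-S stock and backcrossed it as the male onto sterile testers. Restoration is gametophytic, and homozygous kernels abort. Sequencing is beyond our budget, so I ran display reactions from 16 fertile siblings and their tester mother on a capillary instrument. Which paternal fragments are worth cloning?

The usual rule is to clone fragments shared by all 16, but that can eliminate the right one. Mutations at many loci restore CMS-S pollen, and only restored grains function, so your cross also selects new restorers. A fertile sibling may truly lack your fragment, however often you rerun it.

Start with paternal peaks present in at least 14 of 16. If exceptions occur independently at 5%, demanding all 16 loses the target with probability 1 − 0.95^16, or about 56%. Allowing two absences keeps it about 96% of the time and admits roughly 0.2% of unlinked heterozygous paternal insertions. The true rate is poorly known, so revise it as you genotype.

Clone near misses even if another peak matches perfectly. Confirm each absence by locus-specific PCR, then cross that plant with a known CMS-S carrier. Normal kernels indicate a different restorer and leave your candidate standing. About half defective kernels indicate allelism and count against it. Finally, separate linked candidates with recombinants and confirm the gene with independent alleles.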